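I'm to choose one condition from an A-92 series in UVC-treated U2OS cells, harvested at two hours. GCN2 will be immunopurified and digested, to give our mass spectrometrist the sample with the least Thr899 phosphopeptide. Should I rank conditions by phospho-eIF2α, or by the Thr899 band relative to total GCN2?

Picking a dose from an enzyme's mark on itself is risky if a small share of its activity can maintain the mark. A-92 can block eIF2α phosphorylation while Thr899 lingers, possibly for that reason. Results elsewhere are inconsistent, so a functional study should check, and use the lowest dose that stops the Ser51 rise without raising it unstressed.

Here, though, the mark itself is the quantity wanted. If inhibited GCN2 keeps its phosphate, a strong band correctly tells me that the sample is unsuitable. Nobody will infer kinase activity or cell behaviour from these peptides.

I'll blot Thr899 and total GCN2, take the condition with the lowest ratio, and purify from that.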